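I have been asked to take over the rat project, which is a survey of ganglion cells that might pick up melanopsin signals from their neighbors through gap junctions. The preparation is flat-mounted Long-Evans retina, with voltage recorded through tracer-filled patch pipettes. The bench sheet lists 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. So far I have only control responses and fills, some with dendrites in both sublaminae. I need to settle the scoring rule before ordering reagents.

The customary rule credits melanopsin with whatever survives those drugs, but it assumes that the OFF pathway is silent. In mouse, that pathway can keep working weakly, probably through GluK1 kainate receptors that DNQX has not fully blocked. Cells then sit slightly hyperpolarized during light and sometimes burst afterward. I could mistake that for coupling, and quiet population spike recordings would not rule it out.

I will order the GluK1 antagonist ACET. My sequence will be control, L-AP4, all three drugs, and finally those plus 1 μM ACET. Each condition gets 15-second steps covering 11 to 13.5 log photons/cm²/s. I will measure the lower voltage envelope's last five seconds against baseline and look at offset separately.

Only slow, intensity-dependent depolarization that persists in ACET will make a cell a candidate for tracer and melanopsin analysis. Hyperpolarization that ACET removes points to OFF input.

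The mouse evidence is limited and inconsistent across labs, so I must test this in rat, including time-matched recordings without ACET to exclude slow wash-in.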